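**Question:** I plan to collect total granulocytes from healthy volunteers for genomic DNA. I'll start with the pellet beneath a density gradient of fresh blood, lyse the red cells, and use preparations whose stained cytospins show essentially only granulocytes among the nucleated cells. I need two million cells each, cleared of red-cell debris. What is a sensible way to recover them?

**Best answer:** People often worry that antibody capture activates granulocytes, but that won't alter their DNA sequence.

CD66b beads are the obvious choice, though they do let a single antigen decide what you keep. That misleads when the input contains another cell type bearing it, which then gets counted as your target. In mononuclear fractions from sepsis patients, for instance, CD66b-low CD14⁺ monocytic cells can be captured with granulocytes and pass as pure product.

You are working where the standard separation holds. Healthy monocytes stay at the gradient interface while granulocytes sediment, and your cytospins establish identity independently of CD66b. There is no appreciable second lineage for the beads to collect.

So incubate with CD66b beads as the manufacturer directs, wash on the magnet, count the retained cells and extract. You can call them granulocytes without adding a CD14 step.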